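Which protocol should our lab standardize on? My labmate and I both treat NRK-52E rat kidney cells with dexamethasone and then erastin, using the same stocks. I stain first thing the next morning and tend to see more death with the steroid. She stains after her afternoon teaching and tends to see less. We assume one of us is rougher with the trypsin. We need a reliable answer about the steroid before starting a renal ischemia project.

You could both be right. Dexamethasone weakens glutathione defenses, but it also raises ferritin and reduces labile iron. The iron effect apparently wins later, so cultures that initially fare worse can end up ahead. Choosing either harvest would hide that. The evidence is limited to one human tubular line, so test it in your rat cells.

First, and above all, have one person harvest parallel wells from the beginning of death through extensive control killing, covering both your usual times. Give every steroid well identical pretreatment. A starting recipe is 16 hours of 1 µM dexamethasone, then 5 µM erastin.

Second, gate cells negative for both annexin V and 7-AAD. Per replicate and harvest, take R = surviving fraction with dexamethasone and erastin / surviving fraction with vehicle and erastin. Values under 1 mean harm, and values over 1 mean benefit. You need both, plus a treatment-by-time interaction, to call it a reversal. Avoid collapsing the curves into an area or a half-death time.

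Third, back up any late benefit with LDH and C11-BODIPY, and show that ferrostatin-1 and deferoxamine prevent the killing. Crossing happens because controls overtake, so a falling death total within one group calls for checking cell loss or regrowth.

Fourth, assay glutathione, ferritin heavy chain and iron early and late, also with steroid alone. For iron, load 1 µM FerroOrange in serum-free medium for 30 minutes and read straight away without washing. Ferritin alone cannot tell you which phase you are in.

Fifth, compare sorafenib and FINO2 with RSL3 and FIN56, recording exposure times. No protection against a GPX4 inhibitor does not rule out protection against erastin.

Sixth, run a steroid dose series and silence the glucocorticoid receptor. Add back iron or silence ferritin too, because their causal role is unproven.

For the ischemia work, score tissue injury, renal function and myeloid infiltration independently. Tubules can be spared without better creatinine or urea.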